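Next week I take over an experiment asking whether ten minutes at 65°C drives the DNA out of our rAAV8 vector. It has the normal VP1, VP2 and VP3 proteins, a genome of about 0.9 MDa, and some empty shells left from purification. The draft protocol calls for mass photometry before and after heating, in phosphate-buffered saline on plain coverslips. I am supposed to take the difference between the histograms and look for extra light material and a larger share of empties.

The subtraction has to go. In exactly this system, the unheated sample carries a broad background below 2 MDa that tracks capsids leaving the glass, and heating largely suppresses it as they become sticky. Subtracting it could erase a real genome peak. I'll view each run separately, including the negative masses that mark departures, and compare the departing share of capsid events. A buffer-only run goes alongside.

To identify DNA, I'll mix 17 μL of sample with 2.0 μL of 10× DNase I buffer and 1.0 μL of Benzonase, then incubate for 30 minutes at 37°C. A second tube gets water instead of nuclease. Only enzyme-dependent loss of the peak near 0.9 MDa counts. Anything left has an uncertain identity without ultracentrifugation.

Our leftover shells matter too, since their share grows if full capsids merely clump or disintegrate. I'll add pBR322 plasmid as a fixed reference on aminosilane-coated glass, recheck departures there, and count both populations with and without digestion. I'll claim ejection from intact shells only if empties increase relative to the plasmid.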